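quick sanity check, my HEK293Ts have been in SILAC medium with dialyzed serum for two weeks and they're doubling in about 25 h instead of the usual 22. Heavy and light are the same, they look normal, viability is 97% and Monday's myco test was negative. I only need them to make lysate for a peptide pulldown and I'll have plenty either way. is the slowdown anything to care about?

No, that's nothing to worry about. Cells often grow a little slower in dialyzed serum because dialysis removes small nutrients and some growth factors. With heavy and light matching, 97% viability and a clean myco test, I'd carry on and harvest both at similar confluence.

Two weeks gives you about 13 doublings, well beyond the five or six needed for labeling. If you haven't already, run a little heavy lysate alone to confirm incorporation above 95% and check for arginine-to-proline conversion. Then match the lysates by protein concentration and go ahead with the pulldown.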